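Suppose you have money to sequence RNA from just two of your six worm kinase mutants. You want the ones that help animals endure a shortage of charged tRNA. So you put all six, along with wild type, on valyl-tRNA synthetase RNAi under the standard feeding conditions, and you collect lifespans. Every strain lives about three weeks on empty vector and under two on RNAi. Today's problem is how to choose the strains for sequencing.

You cannot choose from those curves. Standard feeding conditions push knockdown as far as it will go, and a defense that copes with a partial shortage probably cannot cope with a drastic one. Wild type then dies as quickly as a defenseless mutant, and your ranking may be mostly noise.

So spend your next month on the dose. Induce cultures at 0.1, 0.25 and 1 mM IPTG, match the plates as a first guess, and hold induction time and density steady. Start feeding at late L4. Look for the condition that takes roughly 15–20% off wild-type lifespan. That window rests on little evidence, so carry a second dose forward if you can.

Now retest the panel, with identically induced empty vector for every strain. Rank the mutants by one minus the ratio of mean RNAi lifespan to mean control lifespan. Test each against treated wild type by log-rank, allowing for multiple comparisons, and verify comparable knockdown by qRT-PCR. Spend your sequencing budget on those that reproducibly lose more than wild type.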